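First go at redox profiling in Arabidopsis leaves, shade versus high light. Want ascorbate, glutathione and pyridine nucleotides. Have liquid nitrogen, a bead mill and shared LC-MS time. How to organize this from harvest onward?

I'd freeze each sample under its treatment light, grind it once and split the powder three ways, since these compounds need different extractions.

- Grow six plants per treatment and harvest matched leaves at the same time of day. Get about 150 mg into liquid nitrogen within a couple of seconds without shading it, because NADPH responds that fast.
- Mill in nitrogen-chilled holders, weigh 30 to 40 mg portions without thawing and store at -80°C.
- For ascorbate, extract in ten volumes of cold 2% metaphosphoric acid with 1 mM EDTA. Measure with and without TCEP reduction to get dehydroascorbate by difference. An ascorbate oxidase assay at 265 nm saves LC-MS time.
- For glutathione, extract in cold 80% methanol with about 20 mM N-ethylmaleimide, which stops GSH oxidizing to GSSG.
- For pyridine nucleotides, use cold 40:40:20 acetonitrile, methanol and water with 0.1 M formic acid. Neutralize within three minutes with 9 µL of 15% ammonium bicarbonate per 100 µL, spin and run by targeted HILIC that day without drying, with a fresh calibration curve for each form.

Pilot on spare leaves with spiked standards, then randomize the real run and include pooled QCs. In the pilot, spike NADP+ and NADPH separately into the solvent for both shade and high-light leaves, since unequal losses or interconversion could mimic or even reverse a treatment effect. Unstressed leaves should have glutathione about 90% reduced or more and ascorbate mostly reduced, so much lower values suggest handling damage. If NADPH recovery is poor or differs between treatments, use enzyme cycling assays on separate acid (oxidized forms) and alkaline (reduced forms) extracts.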